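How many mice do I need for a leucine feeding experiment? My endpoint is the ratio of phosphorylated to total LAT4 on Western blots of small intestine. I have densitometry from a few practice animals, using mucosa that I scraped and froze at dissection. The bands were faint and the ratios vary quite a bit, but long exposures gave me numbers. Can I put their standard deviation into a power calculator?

Hold off, because that standard deviation may largely describe sample damage. LAT4 can break down badly in scraped mucosa, probably as digestive proteases reach ruptured cells. Extra mice cannot restore the missing protein. Look for fragments beneath your full-length band, ideally using knockout tissue to identify nonspecific signals.

Get a new variance estimate from isolated villi. Open the gut, clear the mucus gently, and wash the pieces vigorously three times in PBS without calcium or magnesium. After 30 minutes of slow rotation with 2 mM EDTA, replace the liquid with fresh PBS and invert until villi detach. Pellet and rinse them, then lyse and prepare membranes. Stay at 0–4°C with protease and phosphatase inhibitors throughout. Phosphorylation differences can still be detected despite the longer handling. Experience with this is limited and the benefit is unquantified, so run an old sample alongside.

Once the bands are sound, calculate (phospho-LAT4/actin)/(total LAT4/actin) for each mouse. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mice per group, using the smallest difference you care about.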